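Lung washing is meant to measure inflammation by retrieving immune cells for counting. In mice exposed to long mineral fibres, however, badly injured lungs can return unimpressive counts, possibly because cells are trapped in congested regions. A harmful fibre then looks mild.

Antibody purification is meant to supply protein for study. With HIV envelope protein, it can retrieve a subset unusually well covered in sugars, possibly because the others fold poorly and escape capture. Selective recovery thus distorts the amount in one case and the composition in the other.

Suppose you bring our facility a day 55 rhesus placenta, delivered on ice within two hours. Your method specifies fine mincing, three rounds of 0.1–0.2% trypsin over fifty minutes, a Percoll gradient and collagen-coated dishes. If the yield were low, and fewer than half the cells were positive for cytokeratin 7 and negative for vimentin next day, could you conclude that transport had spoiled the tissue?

Both distortions could be at work. Cells retained in the villi, like those in the lung, would lower your count, while trypsin, like the antibody, would hand you an atypical subset. You might reject a sound delivery route and throw away usable tissue.

That result is in fact expected from these early digests, without any transport damage. They contain debris and few cells, many carrying both markers. The abundant trophoblasts come in rounds 4–8, with little stromal contamination after Percoll and plating. We advise keeping the first three rounds separate and running five more, each for 30 minutes in 0.2% trypsin with agitation at 37 °C. Quench each with serum to 10%, pool and purify them, and judge the preparation by that pool, aiming for at least 90% purity at 24 hours.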